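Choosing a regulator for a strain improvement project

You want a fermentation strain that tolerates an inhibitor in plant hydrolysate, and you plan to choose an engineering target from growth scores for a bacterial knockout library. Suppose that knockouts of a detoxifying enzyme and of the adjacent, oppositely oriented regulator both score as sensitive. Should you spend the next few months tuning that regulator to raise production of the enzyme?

The project assumes that the regulator controls the enzyme, and matching scores do not yet show that. If the regulator's deletion also removes the enzyme's promoter and start, both strains could be sensitive because both have a broken enzyme gene. The E. coli Keio yqhC knockout has this kind of overlap, which makes it worth checking in any similar pair.

To diagnose it, position the knockout primers' homology arms on the parent genome. Look on both strands of the replaced DNA for the enzyme's coding sequence, promoter, ribosome binding site and regulatory sites. A deletion that spares its neighbors can be interpreted normally against the parent and an unrelated strain with the same cassette.

To correct an overlap, relabel that score as a combined disruption and withdraw it as evidence of regulation. The link may still be real. Make and sequence an internal regulator deletion that preserves the intergenic region, then score it beside both original knockouts, the parent and the cassette control. Test rescue with the regulator alone on a plasmid. Hold the engineering work until a strain with an intact enzyme locus supports the link.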